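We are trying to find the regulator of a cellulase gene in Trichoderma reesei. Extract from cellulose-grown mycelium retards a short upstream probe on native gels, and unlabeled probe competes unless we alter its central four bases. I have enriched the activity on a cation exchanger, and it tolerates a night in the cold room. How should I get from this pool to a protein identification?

Plan on two successive bindings, swapping DNAs between them. With only one, general DNA binders may overwhelm your regulator, and enough regulator may settle on the altered DNA to look like background.

Make four equally loaded bead aliquots, two per sequence. Put your most active pool into binding buffer with titrated poly(dI-dC), halve it, and allow about an hour in the cold per round.

| Half | First beads | Fresh beads for the supernatant |
|---|---|---|
| Experiment | Altered | Intact |
| Control | Intact | Altered |

Both halves shed sticky proteins on the first beads, and the control also loses the regulator before it can contaminate the final eluate.

Support for this scheme is slim, so assay the first supernatants. The experiment should keep its activity, or the scheme is unsuitable. The control should lose nearly all of it, or you need more beads in both halves.

Give the second beads identical washes and salt steps up to 1 M KCl. Send the active eluate and its control counterpart for mass spectrometry. Pursue enriched proteins with the most spectra and distinct peptides, checking whether they rebuild the shift alone or combined, and whether antibodies supershift the native band.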